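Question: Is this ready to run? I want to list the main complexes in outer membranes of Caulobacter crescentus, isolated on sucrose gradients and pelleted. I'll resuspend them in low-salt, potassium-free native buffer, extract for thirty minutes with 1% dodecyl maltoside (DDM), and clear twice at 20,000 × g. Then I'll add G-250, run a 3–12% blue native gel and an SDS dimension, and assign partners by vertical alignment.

Best answer: Most people would ask about salt precipitating the dye and proteins, but your buffer takes care of that. I'd look at the fact that you enrich a structure, dissolve it, and never separate its components before analysis. Enrichment concentrates the scaffolding along with the things it holds. Once both are in solution, a second clearing spin does little more than the first, and the scaffolding is free to interfere with migration.

For you, that's the lipid of the outer membrane. If it drags proteins across the native lane, your columns of spots will be unreadable and your list too short. This kind of smearing occurs with outer membrane vesicle extracts from a Bacteroidetes species, although lipid is only the proposed explanation, and your membranes may behave differently.

I'd add a trial of the wash that improves those extracts. Keep an untreated aliquot, and dilute the remainder about tenfold in cold native buffer containing 0.5% DDM. Bring it back to volume on a 100 kDa regenerated cellulose ultrafilter at around 3,000 × g, mixing gently between short spins. Give part of it a second wash with 0.1% DDM. Reassay the protein, and just before loading add G-250 to about a quarter of the detergent concentration. Run equal amounts of all three, and keep the simplest preparation that produces tight, aligned spots.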